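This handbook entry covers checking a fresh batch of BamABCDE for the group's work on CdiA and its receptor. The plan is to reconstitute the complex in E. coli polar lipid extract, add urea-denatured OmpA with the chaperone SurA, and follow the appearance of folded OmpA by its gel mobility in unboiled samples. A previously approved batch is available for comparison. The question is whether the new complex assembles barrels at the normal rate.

Polar extract is the usual choice, and its flaw is that CdiA self-cleavage can be undetectable in it, so cleavage assays use DMPC (14:0 phosphatidylcholine). This check measures barrel folding, for which extract is established.

1. Reconstitute both batches in extract, so that their rates are comparable.
2. Include empty liposomes to reveal any unassisted folding.
3. Add OmpA and SurA, and leave timed samples unboiled to preserve the folded band.
4. Plot folded OmpA as a fraction of the total, and approve the new batch for folding if it matches the reference.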